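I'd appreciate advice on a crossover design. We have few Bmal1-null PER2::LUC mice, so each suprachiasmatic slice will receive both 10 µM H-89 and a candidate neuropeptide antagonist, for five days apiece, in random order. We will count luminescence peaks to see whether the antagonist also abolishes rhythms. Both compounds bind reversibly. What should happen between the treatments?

A crossover depends on each subject returning to its starting condition. Reversible binding doesn't establish that, since a fragile process can remain halted after the compound that halted it has been taken away. The next treatment then gets credit for the previous one's effect.

In your H-89-first group, the antagonist could be applied to slices that are already silent, making an inactive compound look effective. Alternatively, the medium change that delivers it could coincide with their restart and look like stimulation.

The particular finding here, thinly documented and unexplained, is that Bmal1-null slices usually need two washouts after days of H-89. Wild-type slices need only one, so a pilot in them would falsely reassure you.

Move the inserts into fresh drug-free medium and record for three to seven days. Move them again and record for at least a week. Extra rinses on the first day are untested as a substitute. Use the same gap in both orders, and begin the next treatment only when a slice shows repeated peaks comparable to its pretreatment record.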